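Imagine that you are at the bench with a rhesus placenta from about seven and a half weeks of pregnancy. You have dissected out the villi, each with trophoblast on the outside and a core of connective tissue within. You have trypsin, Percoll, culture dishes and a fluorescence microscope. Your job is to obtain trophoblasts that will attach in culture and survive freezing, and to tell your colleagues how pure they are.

The decision that matters most is which digests you keep. Instinct says to take the first three and quit before the enzyme reaches the stroma. With mild trypsin, however, those tend to give you debris and a few cells that attach and freeze badly. The rich harvest can come in rounds four through eight.

First, mince and wash the villi. Working at 37 degrees, give them ten minutes in 0.1 percent trypsin, then ten in 0.2 percent, both without shaking. Round three is thirty minutes in 0.2 percent with shaking. Save these supernatants only for comparison.

Next, repeat that third round five times. Each time, let the tissue sink, take the supernatant, and add serum to ten percent. Pellet these late harvests, pool them, and pass them through gauze and nylon mesh.

Then spin for twenty minutes on a step gradient of 30 and 65 percent Percoll. Wash the cells from the interface, and plate them on collagen or freeze them in ten percent DMSO.

Finally, after a day in culture, stain samples of both pools for cytokeratin 7, vimentin and nuclei together. Count 100 to 200 cells per field. Take the cytokeratin-positive count, subtract the double positives, divide by total nuclei, and multiply by 100. You want ninety or better.

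Why subtract? Around half the early cells may carry both markers, and we don't know what they are. Cytokeratin alone makes both pools look excellent. Meanwhile, the vimentin-only stromal cells you feared should be rare. The gradient and attachment may help remove them, so if you skip Percoll, still collect late, but measure the purity.

This guidance rests on one laboratory's experience. For a new lot, schedule, species or gestational age, assess all eight rounds separately for purity, yield, attachment and thaw recovery. Log the minutes too, since stronger opening digests may bring the usual window, minutes 50 to 200, forward. Stop when yield drops or vimentin-only cells climb.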